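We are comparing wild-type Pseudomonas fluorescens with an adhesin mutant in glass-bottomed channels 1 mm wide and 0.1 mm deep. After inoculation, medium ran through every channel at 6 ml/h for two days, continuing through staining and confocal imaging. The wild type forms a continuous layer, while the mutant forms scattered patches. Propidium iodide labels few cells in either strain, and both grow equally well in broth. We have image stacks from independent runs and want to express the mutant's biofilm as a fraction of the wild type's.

Start with what a stack records. Its biovolume is B = A + L, where A is attached material and L is material merely resting on the glass. The measured ratio is therefore (A_mutant + L_mutant)/(A_wild + L_wild).

When A_mutant is small, even a modest L_mutant raises this ratio considerably and hides part of the defect. That happens under gentle flow, around a millipascal of wall shear stress, and it calls for an identical faster flush of all channels before imaging.

Whether L survives depends on the shear, which is approximately 6μQ/(wh²). Here the viscosity μ is about 0.001 Pa·s, the flow Q is 1.67 × 10⁻⁹ m³/s, the width w is 10⁻³ m and the depth h is 10⁻⁴ m. The result is about 1 Pa, a thousand times the gentle case, and it acted right through imaging. Unattached cells have been swept out continuously, so L is negligible and B is effectively A.

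Use the stacks as they are. Apply one thresholding rule, average the fields within each channel, and divide mutant by wild-type biovolume for each run. Report the mean ratio, its uncertainty across runs and the shear stress.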